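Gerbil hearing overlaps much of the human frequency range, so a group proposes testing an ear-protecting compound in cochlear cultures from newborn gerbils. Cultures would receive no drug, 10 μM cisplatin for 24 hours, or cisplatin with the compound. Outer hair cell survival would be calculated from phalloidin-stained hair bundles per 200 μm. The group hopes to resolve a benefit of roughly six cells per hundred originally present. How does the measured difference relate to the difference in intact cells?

Begin with what enters the count. Phalloidin reveals a surface bundle without establishing that a body is attached. In newborn CD-1 mouse cochlear explants, 5 μM cisplatin for 48 hours leaves somewhat under one outer hair cell in ten with a bundle but no detectable body. Whether gerbil tissue does this on the proposed schedule is an open question.

Let B be the bundle count and f the fraction of bundles without bodies. The number of cells with both parts is:

N = B(1 − f).

Write p for the protected group and c for cisplatin alone. Subtracting gives:

Bp − Bc = (Np − Nc) + (Bp × fp − Bc × fc).

The last bracket is the error in the apparent benefit. It could exaggerate or hide protection, and remnants on the mouse scale could rival six cells per hundred. If the fractions are equal, they cancel from the ratio Np/Nc, leaving Bp/Bc. The group therefore needs its own fractions, and should not insert the mouse figure.

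1. Fix and permeabilize a few cultures from each group, including untreated ones.
2. Stain with phalloidin, an antibody to the hair cell body marker myosin VIIa, and a nuclear dye. Confirm that untreated gerbil hair cells label clearly.
3. At matched cochlear positions, focus down from every bundle in a 200 μm stretch.
4. Where a body seems absent but a healthy nucleus lies above the supporting cell layer, try a second body marker before calling the cell lost.
5. Calculate f for each group and evaluate the error bracket.

If the fractions are similar, compare groups by their bundle ratios. Bundles also suffice if the fractions are small beside the expected benefit. Otherwise, use both labels throughout and base the comparison on N in all three groups.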